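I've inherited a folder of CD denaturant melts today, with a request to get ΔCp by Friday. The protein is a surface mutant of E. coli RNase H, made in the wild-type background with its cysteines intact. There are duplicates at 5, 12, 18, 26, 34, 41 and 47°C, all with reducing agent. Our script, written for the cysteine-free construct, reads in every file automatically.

I shouldn't feed it everything. The parent's apparent ΔG flattens below 15°C, an unexplained effect tied to one cysteine that reductant doesn't cure. If this mutant does likewise, those points will drag ΔCp down.

I'll fit 18°C and above to ΔG(T) = ΔHs + ΔCp[T − Ts − T ln(T/Ts)] (kelvin; Ts is the peak, ΔHs the enthalpy there), then predict 5 and 12°C. If they run systematically high beyond replicate and prediction error, I'll drop them, document it, and check that ΔCp settles as the cutoff rises. If they agree, they stay.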